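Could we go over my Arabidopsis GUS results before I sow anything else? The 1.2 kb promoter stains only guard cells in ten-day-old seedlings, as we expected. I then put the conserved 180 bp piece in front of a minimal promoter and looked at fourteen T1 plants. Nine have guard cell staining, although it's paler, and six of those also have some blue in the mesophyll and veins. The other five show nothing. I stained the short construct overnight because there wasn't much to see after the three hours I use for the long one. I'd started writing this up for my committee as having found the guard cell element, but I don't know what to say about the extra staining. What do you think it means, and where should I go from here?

Your fragment probably does carry guard cell activity, but paler, broader staining may mean it's only part of the element. The extra blue could reflect overnight staining revealing minimal promoter background or diffusing product, or the loss of sequences that repress expression elsewhere. Five blank T1s is unsurprising with insertion effects.

For now, write that the 180 bp fragment "is sufficient to drive weak guard cell expression from a minimal promoter, with specificity still to be established."

Next, sow T2s from about five expressing lines alongside full-length and minimal-promoter-only lines. Stain all at ten days for both three hours and overnight, with 2 mM each of ferricyanide and ferrocyanide to limit diffusion. If either control shows similar extra blue, suspect background. If only the short construct does, add back flanking sequence to find what restricts it. Deleting the 180 bp from the full promoter will test necessity. Before calling its flanks dispensable, replace them at constant length in the full promoter, since a core that works alone can sometimes be silent between altered flanks.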